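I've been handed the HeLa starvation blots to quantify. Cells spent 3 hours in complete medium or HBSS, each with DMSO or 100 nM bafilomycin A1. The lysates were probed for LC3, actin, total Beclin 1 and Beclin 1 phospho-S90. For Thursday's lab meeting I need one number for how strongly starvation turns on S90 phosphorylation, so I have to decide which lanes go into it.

I need the DMSO lanes. Bafilomycin blocks lysosomes, but this exposure also induces S90 phosphorylation in fed cells. Using that raised baseline could make starvation look weak.

I'll calculate P = phospho-S90/total Beclin 1 and report P(HBSS, DMSO)/P(fed, DMSO). Separately, P(fed, bafilomycin)/P(fed, DMSO) gives me the drug's own effect.

N-acetylcysteine can prevent that effect, which points to reactive oxygen species. The evidence is thin, so next time I'll add fed dishes pretreated with 5 mM for 1 hour, with and without bafilomycin, and see whether the induced band disappears.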